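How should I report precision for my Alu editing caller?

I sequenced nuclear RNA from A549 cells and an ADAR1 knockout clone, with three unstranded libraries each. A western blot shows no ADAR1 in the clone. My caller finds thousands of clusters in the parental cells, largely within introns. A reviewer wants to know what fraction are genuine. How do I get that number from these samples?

Most people would intersect the two call sets and count everything shared as false. That understates precision, because your clone still has ADAR2. Even outside neural cells, this nuclear enzyme can maintain close to half of clustered Alu editing, across most edited transcripts and especially in introns.

1. Add an ADAR1/ADAR2 double knockout and sequence it the same way. This matters more than any threshold below.
2. Pool the parental replicates to discover clusters. Merge regions of the same mismatch type within 100 nucleotides, initially requiring five sites. Count A-to-G and T-to-C, since you lack strand information. Isolated sites need their own evaluation.
3. Run C-to-T and G-to-A through identical steps as noise controls, and tune thresholds until they make up only a few percent of retained clusters.
4. Recount the same regions in all genotypes as E = G/(A+G) over reference adenosines, complementing for T-to-C clusters. Mark thinly covered regions unevaluable.
5. Accept clusters with 1 − E(double)/E(parental) ≥ 0.85, regardless of the single knockout. Essentially unchanged clusters are false, and the rest are ambiguous. Report all three counts with your precision.
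6. Estimate ADAR1 dependence as [E(parental) − E(single)]/[E(parental) − E(double)], separately for introns and UTRs. The remainder is what ADAR2 manages alone, which need not equal its normal share.
7. Call clusters afresh in each knockout, because step 5 selects for low double knockout signal. The excess of editing-type transitions over controls should disappear in the double.

Labs differ on how much editing outlasts ADAR1, so use the single knockout's excess in step 7 to check your own cells.

If you cannot make the double, call reproducibly reduced clusters ADAR1-dependent. Leave persistent ones unresolved unless genomic variants or misalignment account for them, and give the reviewer lower and upper bounds.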